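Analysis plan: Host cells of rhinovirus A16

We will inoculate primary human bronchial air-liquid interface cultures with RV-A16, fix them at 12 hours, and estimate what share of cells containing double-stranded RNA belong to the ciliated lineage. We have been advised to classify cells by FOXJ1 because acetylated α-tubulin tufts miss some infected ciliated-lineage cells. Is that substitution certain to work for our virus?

No. In human tracheobronchial cultures, RV-C15 replicates mainly in FOXJ1-positive cells, only some of them tufted. That finding rests on uncounted images and differs between laboratories. For RV-A16, we will assume neither that tufts persist nor that they vanish.

We will stain both markers beside matched mocks and cross-tabulate them in infected cells. Many tufted, FOXJ1-negative cells would require another lineage marker. Otherwise, as we expect, FOXJ1 will capture the tufted cells, and we will report FOXJ1-positive infected cells divided by all infected cells, listing ciliation separately.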